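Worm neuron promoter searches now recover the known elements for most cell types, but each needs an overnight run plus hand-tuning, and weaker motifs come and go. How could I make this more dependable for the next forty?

I'd build one fixed, scripted pipeline and use your solved cell types as its benchmark. Tune it once, holding a few types back as a check, then freeze the settings for all forty.

- Standardise the inputs. Start with the 100 to 300 most specific genes per type and up to 1 kb upstream, trimmed at neighbouring genes. Mask repeats and drop downstream operon genes.
- Use other neuronal promoters, matched for length and GC content, as background. This suppresses pan-neuronal and AT-rich signals, but can also hide real AT-rich motifs such as homeodomain sites. For sets unusually AT-rich even for worm, also search against all worm promoters, pool the candidates and check them against dinucleotide-preserving shuffles. Your benchmark will show whether this helps.
- Switch discovery to STREME with widths of 6 to 15, which usually takes minutes. Scan for known CIS-BP motifs with SEA too, as that has more power for small sets.
- Measure stability by running 20 random 80% subsamples and grouping the motifs with Tomtom. Recurrence in about 70% of runs is a reasonable starting cutoff.
- Run size-matched random gene sets through the same procedure to see how often junk passes.

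Rank the survivors by enrichment in C. briggsae orthologous promoters and by whether a matching factor is expressed in that neuron in CeNGEN. Weak motifs that pass both deserve a reporter test.

Wrap it in Snakemake with fixed seeds and software versions. For cell types that yield nothing, use one predefined second pass, adding first introns and trying MEME, before any hand-tuning.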